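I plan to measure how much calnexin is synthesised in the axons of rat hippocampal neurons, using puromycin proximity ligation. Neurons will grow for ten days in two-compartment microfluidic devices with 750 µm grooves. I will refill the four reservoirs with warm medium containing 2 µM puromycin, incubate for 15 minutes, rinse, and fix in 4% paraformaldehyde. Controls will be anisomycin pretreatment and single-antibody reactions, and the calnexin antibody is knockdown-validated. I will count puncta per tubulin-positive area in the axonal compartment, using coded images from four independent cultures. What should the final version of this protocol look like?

Each punctum will tell me that a puromycylated chain lay within a few tens of nanometres of calnexin, which need not mean that the chain was calnexin. Fifteen minutes will produce very little new calnexin compared with the pool accumulated over ten days. That older protein sits beside the ER translocon and binds nascent glycoproteins, so it is ideally placed to pair with other labelled chains. I think there is a substantial risk that I would mostly measure general translation at the axonal ER.

My controls would not expose this. Anisomycin suppresses both kinds of signal, single-antibody reactions lack both, and a long knockdown removes the old protein along with the new. An N-terminal antibody would recognise truncated chains but still bind mature calnexin. I need a condition in which calnexin synthesis has stopped while the protein remains, and its slow turnover should allow that.

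Filling all four reservoirs also labels the somata, which make far more protein than the axons. Diffusion over 750 µm in 15 minutes should be slight, but fast transport at about 1 µm per second could cover it. Shortening the pulse would sacrifice already scarce signal, so restricting the label is preferable. The dose itself seems reasonable, and coding and normalising to tubulin area should handle scoring bias and axon density.

In the final protocol, I will add 2 µM puromycin to the axonal side only, filling one well first so it flows through the channel and keeping the somatic level higher. Sister devices will receive calnexin or non-targeting siRNA in both compartments about 24 hours earlier, at a point where calnexin mRNA has fallen but axonal calnexin staining has not. The pulse, fixation, existing controls and four cultures stay as planned. I will attribute only the siRNA-sensitive puncta to calnexin synthesis, and if the counts barely fall, I will not report them as synthesis.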